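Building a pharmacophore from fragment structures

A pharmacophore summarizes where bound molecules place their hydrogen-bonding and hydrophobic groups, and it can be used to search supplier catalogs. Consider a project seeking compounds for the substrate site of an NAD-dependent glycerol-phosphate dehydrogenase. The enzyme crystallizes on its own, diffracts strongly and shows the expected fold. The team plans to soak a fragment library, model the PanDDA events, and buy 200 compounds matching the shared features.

A pharmacophore built this way could describe moving protein mistaken for fragments. Loops lacking their cofactor can vary among crystals, even well-diffracting ones with a normal fold, and PanDDA reports that variation as abundant false events. Every purchase would inherit the error.

Unless the cofactor pocket is the target, co-crystallize with saturating cofactor and leave the substrate site empty. For NAD, 5 mM is a reasonable starting concentration. Because the supporting evidence is slim, verify that roughly 40 solvent-only crystals show no recurring loop events before screening, and derive features only from convincing ligands.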